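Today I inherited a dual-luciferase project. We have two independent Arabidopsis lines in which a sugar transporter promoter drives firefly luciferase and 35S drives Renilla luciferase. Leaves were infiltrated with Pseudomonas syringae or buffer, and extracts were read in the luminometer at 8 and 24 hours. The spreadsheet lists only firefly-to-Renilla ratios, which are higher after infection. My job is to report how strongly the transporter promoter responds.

I need the two channels separately. Reading the ratio as promoter activity assumes that Renilla stays constant, yet 35S output in Pseudomonas-infiltrated leaves can move either way, or not at all, over roughly a day. If Renilla halved while firefly stayed put, I would report a twofold induction that never happened. If Renilla rose, I could miss a real one.

I cannot borrow a correction. The evidence is sparse, and nobody knows why laboratories disagree, so our reference needs its own test.

My plan is to run both lines with untreated starting samples and buffer controls matched to each time, plus wild type under the same treatments. I will harvest the infiltrated leaves at 8 and 24 hours and add 16 hours, within the 14-to-20-hour window where a decline may show. The 8-hour samples need checking too, because the onset of any change is unknown.

I will split each sample for RNA and protein. Both reporter transcripts will be normalised to endogenous references that I have confirmed are stable during infection. Each luciferase signal will be expressed against a similarly validated loading measure, with an immunoblot to check Renilla abundance. A second 35S reporter could drift along with the first, so it cannot be the standard.

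The key calculation, for each line and time, is Renilla retention: the level in infected leaves divided by the level in mock leaves. If it stays near one across replicates, the original ratios are usable at that time. Otherwise, I will report firefly against the validated reference. Should both reporters fall, I cannot assume regulation specific to the transporter promoter.

If we later use 35S to overexpress the transporter itself, I will also divide its total level in infected transgenics by that in infected wild type, since native induction could wipe out the transcript advantage.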